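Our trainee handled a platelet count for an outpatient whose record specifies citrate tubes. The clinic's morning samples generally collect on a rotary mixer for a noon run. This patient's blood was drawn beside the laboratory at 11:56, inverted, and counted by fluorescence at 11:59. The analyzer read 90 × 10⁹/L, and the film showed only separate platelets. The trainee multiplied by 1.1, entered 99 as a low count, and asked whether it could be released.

Correcting only for dilution falls short when a tube has rotated for hours. By three hours, clumping removes about 30% of the count in citrate, twice the loss at rest, and a similar share in magnesium sulfate, while sparing EDTA. This sample, however, was counted three minutes after collection, so it never had that wait and needs no storage adjustment. The trainee's 90 × 1.1 = 99 is correct. Fresh citrate may read about a tenth below EDTA, but that would still leave the count low. Release it as entered.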